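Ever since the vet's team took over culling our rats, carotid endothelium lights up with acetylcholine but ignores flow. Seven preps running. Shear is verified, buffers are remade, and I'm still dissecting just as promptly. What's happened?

My best bet is that they've switched to pentobarbital, or to a different brand of it. Some formulations can almost abolish the flow response in rat carotids. Flow seems to make the endothelium release its own ACh, so applied ACh would bypass the block and the tissue looks healthy. Pentoject can do this while Euthatal appears not to, possibly because of different additives, so check their exact product directly.

Ask the team exactly what they do, including brand, batch, dose, route, sedation and time of death. That should separate three possibilities.

1. A new drug is reaching the artery, most likely the pentobarbital product, but possibly isoflurane or a sedative. Ask for rising CO₂ or your previous approved method.
2. The rat is waiting before you receive it. Your dissection can be just as prompt while warm ischaemia has lengthened. Attend the cull and get the arteries into cold saline within about ten minutes of death.
3. The carotids are being stretched by cervical dislocation, which may be done just to confirm death and go unmentioned. Look for blood in the neck and patches of damaged endothelium, and request another confirmation method, such as femoral exsanguination.

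The quickest test is to cull one rat their way and one by CO₂ or your old method on the same day, with matched delays, buffers and chamber, then repeat for three pairs. Apply flow first, followed by ACh from 1 nM to 10 µM, since a maximal dose can hide a substantial loss of sensitivity.

If changing method restores the response, expose one carotid from such a rat to the diluted euthanasia product at matched pH, keeping its partner as the control. That tests the drug separately from handling.

Don't count on washing, because the suppression persists through dissection, loading and rinses. If injection is required, ask for another product and check its flow responses against CO₂ in a few rats, repeating this whenever the product changes. Failing that, share tissue from a group that uses CO₂. Keep these seven preps separate from your earlier data.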